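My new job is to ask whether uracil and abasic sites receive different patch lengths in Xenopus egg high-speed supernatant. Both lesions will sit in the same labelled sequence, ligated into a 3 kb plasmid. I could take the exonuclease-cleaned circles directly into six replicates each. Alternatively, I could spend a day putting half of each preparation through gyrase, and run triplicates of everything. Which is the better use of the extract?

The first option is tidy, but both substrates would share a conformation dictated by how I made them. If that conformation confines enzymes to a narrow range of products, two different inputs can look alike however precisely I measure.

My circles would all be relaxed, which shortens patches for both lesions. With uracil, if my downstream sequence is GC-rich, I'd see almost nothing past 2 nt, against about two-thirds on supercoiled DNA, probably because binding before incision changes. I might declare the lesions equivalent without ever seeing their long patches.

I'll take the second route. Half of each preparation gets gyrase and ATP for three hours at 37°C, and half gets a mock incubation. I'll phenol-extract, precipitate, and check on a chloroquine gel that both lesion plasmids are comparably supercoiled. Then I'll assay all four together, uncut, and compare lesions within each topology.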